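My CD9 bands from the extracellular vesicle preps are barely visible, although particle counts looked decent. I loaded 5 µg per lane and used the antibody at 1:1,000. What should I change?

Try nonreducing sample buffer first, because many CD9 antibodies need intact disulfide bonds. Omit DTT and mercaptoethanol, and heat at 70 °C for ten minutes. On the same run:

- Load 10 to 20 µg if you can, alongside a CD9-positive cell lysate.
- Use the primary at 1:500 overnight at 4 °C with a sensitive substrate.
- Transfer to 0.2 µm PVDF, since CD9 is only about 24 kDa.

If the lysate is also faint, check the transfer and try another clone. If only the vesicles are faint, probe for CD81 or syntenin. Strong signals suggest your vesicles simply carry little CD9. Weak ones suggest lipoproteins or aggregates are inflating your counts, so clean up by size exclusion or a density gradient.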